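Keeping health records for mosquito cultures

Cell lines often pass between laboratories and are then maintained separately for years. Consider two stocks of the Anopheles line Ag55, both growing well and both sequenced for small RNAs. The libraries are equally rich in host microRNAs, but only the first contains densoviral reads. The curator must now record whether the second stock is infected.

The correct entry is "undetermined; no viral small RNAs detected." Both stocks could be persistently infected, because a library reflects what the cells process, and this can differ completely within one line. Such misses are documented only sparsely, and their frequency is unknown. Abundant microRNAs do not exclude one.

Test the second stock itself by PCR on extracted DNA or RT-PCR on random-primed cDNA. Use two viral amplicons, a host gene, and positive and blank controls. A confirmed positive overrides the sequencing, and only a controlled negative justifies "virus not detected."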